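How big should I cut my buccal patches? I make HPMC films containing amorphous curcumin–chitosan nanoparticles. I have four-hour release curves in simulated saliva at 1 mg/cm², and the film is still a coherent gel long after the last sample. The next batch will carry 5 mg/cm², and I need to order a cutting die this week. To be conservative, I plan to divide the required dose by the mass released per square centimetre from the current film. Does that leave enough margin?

Measure release at 5 mg/cm², beside your current film, before ordering the die. Your estimate is not a lower bound, because the richer film may release less than half as many milligrams. Amorphous particles probably dissolve faster than drug escapes the lingering gel, so it precipitates inside. Evidence is limited, which makes your own curves decisive. If release drops, try a faster-disintegrating matrix such as hydroxypropyl starch. Another plasticizer, or additives that help at low loading, are unlikely to rescue it. Then divide your dose by the final formulation's measured release per square centimetre.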